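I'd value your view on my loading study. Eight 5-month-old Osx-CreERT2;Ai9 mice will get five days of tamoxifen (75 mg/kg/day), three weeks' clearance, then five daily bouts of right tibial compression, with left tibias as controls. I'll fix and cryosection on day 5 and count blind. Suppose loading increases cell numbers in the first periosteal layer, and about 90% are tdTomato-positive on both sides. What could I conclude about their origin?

The useful comparison is between the labelled fraction and the rise in cell number. If loading added only unlabelled cells, a 50% increase, for illustration, would dilute 90% labelling to 60%. Staying near 90% means that the added cells are mostly labelled too, provided the increase is reasonably substantial.

That inference would fail if recruits acquired the label during loading. Ai9 is a sensitive reporter, and CreERT2 can recombine it without tamoxifen, so an Osx-negative progenitor could in principle switch on Osx and turn red. However, leak would have to label most such recruits within five days, including the time needed to accumulate tdTomato. Background recombination generally builds up slowly over weeks or months, and any that occurred before loading still marks pre-existing Osx-lineage cells. Loaded mice given no tamoxifen would measure it, but it is very unlikely to explain your result.

Residual tamoxifen could have the same effect, but again it would need to drive recombination nearly as efficiently as the original pulse. Three weeks allows many half-lives for the drug and its active metabolites, so little activity should remain after this regimen.

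You could therefore conclude that most of the additional first-layer cells come from Osx-lineage cells already present before loading, essentially those labelled during the pulse or their descendants. Recruitment from previously Osx-negative progenitors contributes little to that layer over these five days, though a minor or later contribution remains possible. The label doesn't distinguish among lining cells, osteoblasts and Osx-expressing precursors as the source, or between division in place and arrival of labelled cells from nearby. EdU during loading would show how much proliferation contributes.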